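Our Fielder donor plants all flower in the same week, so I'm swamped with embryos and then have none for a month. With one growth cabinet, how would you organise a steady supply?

Sow a small batch every week and run the cabinet on one constant programme, so that plants of all ages can share it. Fielder needs no vernalisation and usually gives embryos about 11 to 13 weeks after sowing. Divide the space into 13 or 14 batches and discard each as soon as it is harvested. A cabinet holding 40 pots would take three new plants a week.

I'd use 16-hour days at 20 °C, nights at 15 °C, and around 400 to 500 µmol/m²/s of light. Grow one plant per 1 to 1.5 litre pot with slow-release fertiliser, sowing two seeds and thinning, and keep the strongest four or so tillers. Budget on 20 to 30 usable embryos per spike, so three plants should give 200 or more. Stand young plants on upturned pots to keep them out of the shade.

Tag each spike when its first anthers show, which tells you your workload two weeks ahead. Start checking central grains at 12 days, and harvest when the embryos are about 1.5 to 2 mm long, usually around day 14. If too many are ready together, cut spikes will keep for a few days at 4 °C with their stems in water, though fresh ones are best for important constructs.

Fortnightly sowing is a good alternative if you prefer larger experiments with a week between for subculturing, and the later tillers partly bridge the gap. If space is tight, raise the seedlings on a cool, clean LED shelf for their first three or four weeks.

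The catch is that the cabinet never empties, so mildew and aphids can build up, and spraying can reduce embryo response. Use sticky traps, visit it before any greenhouse, and plan an annual cleanout. Start sowing this week, even if it means sacrificing some current plants, because the new supply will take three months to arrive.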